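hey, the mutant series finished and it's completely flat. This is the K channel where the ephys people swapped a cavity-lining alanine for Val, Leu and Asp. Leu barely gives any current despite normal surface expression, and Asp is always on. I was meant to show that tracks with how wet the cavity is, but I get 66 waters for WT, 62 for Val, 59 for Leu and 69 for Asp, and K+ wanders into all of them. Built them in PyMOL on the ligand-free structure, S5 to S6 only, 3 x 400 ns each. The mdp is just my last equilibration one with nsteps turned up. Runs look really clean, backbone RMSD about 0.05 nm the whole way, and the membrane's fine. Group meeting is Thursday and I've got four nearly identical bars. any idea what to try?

I think your position restraints are still on. A backbone RMSD of 0.05 nm over 400 ns is far too low for a free pore domain, where I'd expect roughly 0.15 to 0.3 nm, and you reused an equilibration mdp. Drying can require the inner helices to move together and turn hydrophobic side chains inward. Restraints would hold all four cavities in the same wet shape, so your small differences may mostly reflect side-chain volume.

Look for a define line containing -DPOSRES in the mdp and a Position Rest. energy term in the log. If they're there, remove the line, regenerate the tpr and continue from your final frames. CHARMM-GUI's last equilibration step normally retains a weak backbone restraint, so it's easily done. Leave the cut ends of S6 free too, since pinning them could hinder that movement. With only S5 to S6, check that the tetramer stays intact, and watch for lipids entering between subunits, which can dry a cavity regardless of the mutation.

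For Thursday, run Leu and Asp first, three replicas each for 200 to 400 ns or whatever fits, then WT and Val. Before launching, confirm that all four subunits are mutated, that Asp is charged and that the PyMOL rotamers are sensible. Count waters in a short section around the mutation too, because a whole-cavity count can hide a dry band. Plot water counts and distances between opposite S6 helices as time series for each replica, since averages blur sudden switches. Look for a sustained drop, as a cavity can stop conducting without emptying.

If the restraints were off, check what your RMSD selection actually measured. If properly released runs stay wet, drying may just be slow, so restart with the cavity waters removed and see which variants refill. After that, I'd restore the missing domains and check whether lipids can reach any side openings. The ligand-bound structure is also worth running unrestrained, as Leu's phenotype is a failure to conduct when it should be open. Ligand-free WT, Val and Leu may all dry alike, whereas open WT should stay wet.

If the reruns aren't ready and you've confirmed the restraints, show the bars as a fixed-backbone control alongside the early traces. The order is already the one you predicted, though the differences may be within replica scatter.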